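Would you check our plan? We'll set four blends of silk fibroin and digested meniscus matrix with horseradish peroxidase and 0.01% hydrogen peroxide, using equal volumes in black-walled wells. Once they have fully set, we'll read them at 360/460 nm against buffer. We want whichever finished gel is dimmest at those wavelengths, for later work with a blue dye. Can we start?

Light leaking between wells is the usual concern, but black walls take care of that. More interesting is that your reading pools new product with native glow. Whenever native glow changes during a reaction, estimates of the product are biased. Meniscus matrix fades for roughly ten minutes with these reagents, so a baseline-subtracted curve can understate di-tyrosine formation.

That fading may well happen in your gels. But you are asking about total final brightness, and light that has gone won't compete with your dye. You have no need to divide the remainder among its sources.

You can start. Read replicate finished gels at the same age and gain, subtract the buffer value, and choose the blend with the lowest mean.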